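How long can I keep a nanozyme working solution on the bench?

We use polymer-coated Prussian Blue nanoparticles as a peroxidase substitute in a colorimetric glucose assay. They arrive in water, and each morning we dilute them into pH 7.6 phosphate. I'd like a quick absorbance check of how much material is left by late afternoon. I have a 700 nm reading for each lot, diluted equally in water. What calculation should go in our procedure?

Divide the afternoon absorbance by that same working solution's absorbance just after you made it. Your lot readings in water cannot supply the denominator.

Prussian Blue has a pH-dependent spectrum. On going from mildly acidic water to around your pH, its peak slides to a shorter wavelength and loses something like 20% of its height in seconds. Acid restores it, because the particles have not decomposed. Against a water value, perfectly good reagent could fail your check as soon as it was prepared. True breakdown generally takes hours, so a prompt buffer reading misses very little.

I would write the procedure this way:

1. Bring the phosphate to bench temperature and zero the instrument on it.
2. Add the particles, mix, and measure within one minute. Record this as 100% for that bottle alone.
3. Make all later measurements at the same wavelength. Your 700 nm setting works, although the peak in buffer, probably around 685–690 nm, is preferable.
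4. Using blank-corrected values, report 100 × A(working solution, now) / A(working solution, just mixed).
5. Verify the pH at both times. Take a new reference whenever you prepare a different buffer or pH.
6. Use water dilutions solely as a separate check on stability in water.

The 20% figure is not established for your coating, so don't build it in as a correction. When setting up, read repeatedly for a few minutes. You should see an immediate step from the water value, then a slow decline. If the decline is steep, extrapolate the buffer readings to the moment of mixing.

Also adjust a fresh aliquot back to the stock's pH, allowing for added volume. A restored spectrum supports reversibility, and incomplete recovery suggests real loss. Distrust cloudy samples, since scattering raises absorbance.

This check estimates material remaining since dilution. Catalytic activity and earlier storage damage need separate tests.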